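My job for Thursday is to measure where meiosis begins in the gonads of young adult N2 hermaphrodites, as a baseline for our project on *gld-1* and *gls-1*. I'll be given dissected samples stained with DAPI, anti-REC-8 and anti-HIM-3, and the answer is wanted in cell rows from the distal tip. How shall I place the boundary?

HIM-3 would mislead me in *gld-1(q485) gls-1(ef8)* animals, where meiosis starts without that stain showing. Thursday's worms are N2, though, and in wild type HIM-3 comes up at the boundary where nucleoplasmic REC-8 falls and crescents appear. The ordinary panel is right for them, and no further antibody is needed.

I'll move down each gonad from the tip, mark the row where those changes occur, and count the rows up to it. Then I'll hand over the individual counts with their mean and spread as our baseline.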